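A method that cannot tell "beside" from "within" awards a structure its neighbours' belongings. Caveolae, tiny pits in the cell membrane, often adjoin other pits coated with clathrin. Even at super-resolution, a protein on a clathrin rim can seem caveolar. Shuffling coordinates is a poor control because it erases the natural adjacency. Labelling clathrin too lets you account for the actual neighbour.

**Exercise**

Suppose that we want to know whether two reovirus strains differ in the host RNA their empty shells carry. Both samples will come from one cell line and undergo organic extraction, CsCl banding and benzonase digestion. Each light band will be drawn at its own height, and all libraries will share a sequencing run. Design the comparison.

**Solution**

Here ownership is being inferred from a shared position, although unrelated things can occupy that position too. The shell takes the caveola's place, cellular material takes clathrin's, and the thickness of the collected band sets the resolution. Packaging will be overstated for both strains. Worse, bands at different heights have different neighbours, so background could pass for a strain preference.

We cannot simply label this neighbour, because its identity is unknown. What is known is that cellular RNA can persist through extraction, banding and benzonase in the absence of capsids.

Therefore run equal numbers of mock-treated cells through the whole procedure, preferably in triplicate. Collect a separate mock fraction at each band's height. Test each strain against its own mock, beginning with eightfold enrichment and adjusted p below 0.01. Only then compare the candidates, checking apparent differences by RT-qPCR on equal volumes of the matched fractions.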